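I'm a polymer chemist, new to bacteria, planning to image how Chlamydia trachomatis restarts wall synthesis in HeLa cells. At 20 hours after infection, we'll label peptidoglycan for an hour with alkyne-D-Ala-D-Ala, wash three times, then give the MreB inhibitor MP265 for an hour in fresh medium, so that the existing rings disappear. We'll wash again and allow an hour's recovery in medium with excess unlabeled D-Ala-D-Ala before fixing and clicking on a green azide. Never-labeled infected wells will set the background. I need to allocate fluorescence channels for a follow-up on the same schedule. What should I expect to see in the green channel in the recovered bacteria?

What would a simple pulse and chase predict? The labeled rings disappear, new wall is built from unlabeled dipeptide, and the recovered bacteria are dark. That assumes the alkyne leaves when the rings do. Does it?

I follow the probe. It enters the host cell, the inclusion and then the bacterium. There it is joined to a soluble wall precursor, which becomes the membrane-bound monomer, lipid II. So the pulse labels the monomer supply as well as the polymer. Three washes clear the medium, but they cannot readily remove those precursors. Free probe may also linger in the host cell and inclusion.

What does MP265 do to that supply? It disrupts MreB and stops organized wall assembly while degradation continues. It is not aimed at precursor synthesis. So it should spare labeled monomer that would otherwise be consumed. That hour also has no added competitor, so leftover probe can keep entering precursors. Material from the dismantled rings might be salvaged too, though I am less sure the alkyne survives that route. Small precursors are largely lost during fixation and permeabilization, so bacteria could look dark while having held usable label.

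Won't the excess D-Ala-D-Ala prevent its return? It competes when new precursors are made. It cannot simply displace probe already built into them, and it arrives only as assembly restarts. The stored monomer should therefore enter the first new wall. An hour of turnover and dilution could weaken that signal, which is my main uncertainty.

On balance, I expect green to reappear as patches or rings at division sites, above the never-labeled background and probably dimmer than the original rings. I am moderately confident. That signal could be new wall made from retained label, so I would not read it as surviving old wall. Keep green reserved for peptidoglycan, and put your follow-up marker in red or far red.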